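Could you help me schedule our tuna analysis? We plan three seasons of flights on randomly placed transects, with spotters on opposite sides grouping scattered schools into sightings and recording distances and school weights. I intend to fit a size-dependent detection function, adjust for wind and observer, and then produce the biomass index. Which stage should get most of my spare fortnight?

What catches my eye is that people will be deciding how much goes into one observation. When several units are booked as one event, events look large and the tally comes out short. Physiologists meet this at overactive fly synapses, where signals taken for single vesicles probably come from several, so that calculated vesicle numbers are too low.

Your events are sightings and your units are schools. A patch under the flight path may become two entries, one from each side, while its twin near the horizon becomes one. That resembles a failure to spot small, remote patches. Your function could fit beautifully while inflating biomass, and every later stage would inherit the error.

Spend the time ahead of the fitting, then. Plot total schools and total biomass per equal-width distance band, both pooled and by season, and bootstrap transects to see how large a decline could be hiding. If the totals sink, narrow the range or fit to individual schools. If they are flat, adopt a strip transect of that width, and only then adjust for wind and observer.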